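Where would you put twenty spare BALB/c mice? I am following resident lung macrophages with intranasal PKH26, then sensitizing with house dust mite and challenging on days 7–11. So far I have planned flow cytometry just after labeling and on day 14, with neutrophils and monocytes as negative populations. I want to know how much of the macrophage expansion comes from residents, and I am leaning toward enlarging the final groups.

Use them on days 8 and 11, each with four labeled allergen mice, four labeled saline mice and undyed allergen controls. Dendritic cells can pick up PKH26 temporarily during challenge while monocytes and neutrophils stay negative, so all your planned checks could pass regardless. Separate them from macrophages with CD64 and MerTK, then inspect their dye signal. If it rises, see whether your answer survives stricter exclusion. Those days are educated guesses from thin evidence, so run both. Expect dye in the interstitial macrophage gate too, and measure its starting level.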